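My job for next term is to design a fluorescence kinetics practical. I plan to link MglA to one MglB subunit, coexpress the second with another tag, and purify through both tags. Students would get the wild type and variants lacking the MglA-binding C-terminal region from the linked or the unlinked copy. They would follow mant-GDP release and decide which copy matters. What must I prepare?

I need to know what will be in their cuvettes. Truncating the linked copy partly breaks up the purified complex, yielding free full-length MglB dimers. Release still looks almost normal, helped, I suspect, by those dimers, so students would dismiss an important helix.

I'll leave each construct at the practical's buffer, concentration and temperature for one run's length, gel-filter it, and check the peaks' subunit ratios on a gel. I'll also add hydrolysis against the linked wild type, which exposes the defect. Students will assign roles from intact constructs and treat the linked-copy deletion as a mixture.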